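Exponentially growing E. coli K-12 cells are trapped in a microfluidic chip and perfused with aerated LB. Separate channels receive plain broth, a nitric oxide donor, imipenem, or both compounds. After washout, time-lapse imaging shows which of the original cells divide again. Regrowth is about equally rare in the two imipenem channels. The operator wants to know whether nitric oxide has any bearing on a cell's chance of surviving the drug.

Every channel is continuously supplied with rich broth. To see why that matters, work backward from a dead cell. Imipenem killing appears to depend on proton motive force (PMF). Nitric oxide (NO) inhibits terminal oxidases, which supply PMF, but richly fed cells can apparently compensate through fermentation or alternative electron acceptors. Equal death counts could therefore mean either that losing PMF does not protect or that too little was lost.

Separating these possibilities requires three additions.

1. Limit the compensation. Grow and perfuse cells in minimal salts with 0.4% glucose alongside LB, matching doses, loading and aeration.
2. Lower PMF independently. Run about 50 µM of the uncoupler CCCP with and without imipenem. Neither CCCP nor donor should kill alone.
3. Measure depolarization. After 15 minutes of NO, stain parallel suspensions with 1 µM DiSC3(5) in buffer containing amino acids or glucose to match. Compare the fluorescence rise with untreated and depolarized references.

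Confirm killing in both media, then calculate protection as log10(fraction regrowing with both compounds / fraction with drug alone). Greater depolarization and protection in glucose indicate medium-dependent tolerance. Record elongation too, since growth arrest remains a possible explanation.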